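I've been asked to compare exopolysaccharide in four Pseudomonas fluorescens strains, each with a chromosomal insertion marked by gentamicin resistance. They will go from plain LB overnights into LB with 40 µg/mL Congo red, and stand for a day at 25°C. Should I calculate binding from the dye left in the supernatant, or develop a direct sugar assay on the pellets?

The first option measures by subtraction, which makes me ask what else could take material away. Any second route would be booked as the one I care about and inflate it. With Congo red, gentamicin offers such a route: it can precipitate the dye, which then sediments with the cells and passes for polysaccharide binding.

But that requires the antibiotic itself in the tube. These strains merely carry a resistance gene. Neither the overnights nor the assay medium contains the drug, so there isn't even carryover, and I have no reason on this account to develop another assay.

I'll use ordinary depletion, starting everything at OD600 0.05. After breaking up pellicles and spinning at 14,000 × g for five minutes, I'll read at 490 nm. Percent bound is 100 × [1 − (S − B)/C], for sample S, dye-free culture B and cell-free dye medium C.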